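Jelly from a fish's eye can cling to the very strip of retina where ganglion cells are most crowded. Those cells take up little dye, and overlooking them probably leads to underestimates of how sharply the fish sees.

Clumped cellulose powder similarly releases too little glucose during a standard acid treatment, probably because the acid is slow to reach its core. Both shortfalls can be mistaken for properties of the specimen when they may reflect sheltering from a reagent.

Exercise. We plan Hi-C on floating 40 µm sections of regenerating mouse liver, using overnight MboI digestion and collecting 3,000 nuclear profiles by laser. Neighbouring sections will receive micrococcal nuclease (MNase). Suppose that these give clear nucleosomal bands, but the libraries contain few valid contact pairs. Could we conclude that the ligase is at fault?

Solution. The chromatin is sheltered by fixed tissue, as the cells are by jelly and the cellulose by its own packing. If MboI fails to cut it, even excellent ligase has nothing to join, and replacing the ligase would waste another run. MNase bands do not exclude this. MboI performs poorly in liver above about 10 µm while MNase still digests, possibly because the smaller enzyme travels more easily.

Repeat with 8–10 µm sections. Fixation in 1% paraformaldehyde for 4 h at 17°C will carry them through the hour in 1.2% SDS at 65°C. Run DNA on a gel after both digestion and ligation. Suspect the joining steps only if a shortened smear appears and then fails to return to a high band.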